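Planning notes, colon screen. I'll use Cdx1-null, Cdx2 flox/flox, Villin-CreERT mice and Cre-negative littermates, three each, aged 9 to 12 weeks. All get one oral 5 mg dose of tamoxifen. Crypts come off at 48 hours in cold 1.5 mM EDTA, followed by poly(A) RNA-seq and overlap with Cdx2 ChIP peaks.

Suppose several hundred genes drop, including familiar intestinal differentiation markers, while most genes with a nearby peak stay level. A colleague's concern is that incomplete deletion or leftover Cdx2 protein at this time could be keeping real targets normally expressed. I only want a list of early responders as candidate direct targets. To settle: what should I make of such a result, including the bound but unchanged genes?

The first question is whether enough Cdx2 has gone by 48 hours. Recombination, protein decay and mRNA decay must occur in sequence, so some lag is inevitable. To defeat the screen, however, residual Cdx2 would have to sustain transcription across most of the epithelium. A fall in several hundred genes, including differentiation markers, argues strongly against that, and Cdx1 is unavailable to compensate. Modest mosaicism would only compress effects: if roughly 20% of cells escaped, a fully dependent, short-lived transcript could still fall fivefold. Stable transcripts and genes needing very little Cdx2 may be missed, which shortens the list without undermining its members.

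Tamoxifen exposure, crypt isolation and the Cdx1-null background, assuming the littermates share it, should largely cancel between groups. Cre activation does not cancel and can cause transient crypt stress. That would chiefly affect damage-response and proliferation genes, making it an unlikely explanation for a broad loss of Cdx2-bound differentiation transcripts.

The result therefore serves the stated purpose. Genes that drop and carry a nearby peak are reasonable candidate direct targets in Cdx1-null colon. Bound but unchanged genes should be described as showing no detectable response at 48 hours, without being declared non-targets. Their abundance is expected, since much transcription factor binding is redundant, inconsequential or assigned to the wrong gene. Some may respond later, but an early-responder list does not need them.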